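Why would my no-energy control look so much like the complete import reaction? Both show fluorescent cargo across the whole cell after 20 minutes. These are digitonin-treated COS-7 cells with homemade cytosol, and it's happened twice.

My best bet is that digitonin has damaged the nuclear envelopes, letting cargo diffuse everywhere. Working import should make nuclei brighter than the cytoplasm, so your complete reaction is probably failing too.

To check, add a fluorescent 70 kDa dextran alongside the cargo and image unwashed cells by confocal. Include a coverslip with cargo in buffer alone.

- If dextran enters the nuclei, they are leaky. Titrate fresh digitonin from 10 to 50 µg/ml for five minutes on ice, wash promptly, and use the lowest dose that opens most cells.
- If dextran stays out but cargo enters in buffer alone, suspect free dye or cargo that is small or degraded. Check it on a gel, then repurify or use a fusion above about 60 kDa.
- If both stay out and cargo coats the cytoplasm, it is sticking, which can mask real import. Spin it hard, reduce it to about 0.5 µM and try 0.01% Triton X-100 in the transport mix. This trace can reduce sticking without opening nuclei, but dilute it accurately and repeat the dextran check on your COS-7 cells. If they leak, use 1% BSA (10 mg/ml) instead.

If nuclei are intact but never accumulate cargo, test reticulocyte lysate or a proven cytosol batch against yours.

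Residual nucleotides become the main suspect only if both reactions show bright nuclei. Even so, pretreat the control cytosol with apyrase, about 25 U/ml for 15 minutes at room temperature, because omitting the energy mix often isn't enough. Wheat germ agglutinin at 0.2 mg/ml provides an independent negative control.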